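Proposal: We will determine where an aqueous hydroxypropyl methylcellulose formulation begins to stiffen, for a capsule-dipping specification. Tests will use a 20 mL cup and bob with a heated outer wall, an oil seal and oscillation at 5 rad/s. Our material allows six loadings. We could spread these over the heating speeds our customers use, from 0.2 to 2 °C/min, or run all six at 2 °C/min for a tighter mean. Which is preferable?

Review: Both designs assign a temperature to a large sample while it is still being heated. Under those conditions neither sample nor sensor is fully caught up, and whichever is further behind decides the sign of the error. Because the same mismatch recurs in every identical run, averaging cannot expose it.

Here the two are your 20 mL of solution and the fixture's built-in probe. One tends to assume that the solution is slower, giving a high result. Yet with poly(N-isopropylacrylamide), quick heating in a cup and bob can lower the apparent onset, possibly because the probe is the slower one. Experience elsewhere is mixed, and for your polymer this is only a suspicion. Still, six fast runs could agree beautifully on a specification that is too cool.

Take the first design. I suggest two loadings each at 0.2 and 0.5 °C/min, and one each at 1 and 2 °C/min. Plot onset against rate to learn the direction of any drift, and quote a value only where the slow end levels off. Verify the displayed temperature with an immersed thermocouple, since the polymer's own kinetics may also shift the curve.

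In the specification, call this the onset of the G′ rise. Associating solutions can reach it before they gel or cloud, so claim a gel temperature only if isothermal sweeps show a frequency-independent tan δ.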